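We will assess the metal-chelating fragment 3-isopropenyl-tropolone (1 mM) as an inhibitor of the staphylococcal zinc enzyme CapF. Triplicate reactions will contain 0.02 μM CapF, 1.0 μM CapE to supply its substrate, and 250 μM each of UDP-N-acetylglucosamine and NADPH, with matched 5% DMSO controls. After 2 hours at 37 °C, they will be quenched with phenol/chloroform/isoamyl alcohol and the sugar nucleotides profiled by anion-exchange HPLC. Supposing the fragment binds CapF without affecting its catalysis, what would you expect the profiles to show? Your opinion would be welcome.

The detail that stands out is the coupling: CapE also meets 1 mM fragment, and inhibiting it could reduce the final product without any effect on CapF. There is little reason to expect that here. CapE is a short-chain dehydrogenase/reductase that uses a bound nicotinamide cofactor and has no catalytic metal for a tropolone to chelate. It is also in fiftyfold molar excess over CapF, which should cushion a modest loss of activity. Moreover, HPLC displays the intermediates, so the two effects would look different. Blocking CapE would leave more UDP-N-acetylglucosamine, whereas blocking CapF would leave more keto-sugar intermediates.

If the fragment binds without affecting catalysis, I would therefore expect the treated and DMSO profiles to match within replicate error. Both should show the same consumption of UDP-N-acetylglucosamine, the same levels of CapE's keto-sugar products, and the same peak of CapF's reduced product, UDP-2-acetamido-2,6-dideoxy-L-talose. The design is sound for this question, and the result should be reported as no detectable inhibition at 1 mM under these conditions.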